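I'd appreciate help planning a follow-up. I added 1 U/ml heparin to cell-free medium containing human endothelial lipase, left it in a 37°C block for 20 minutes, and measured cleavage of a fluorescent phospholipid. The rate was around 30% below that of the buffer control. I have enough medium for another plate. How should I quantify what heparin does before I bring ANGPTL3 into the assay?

A reading like yours reflects how much enzyme survived the warm block. Soluble endothelial lipase fades spontaneously, with a half-life around 25 minutes, and your heparin dose can bring that down to around 15. This alone would open a gap of about 30% by 20 minutes. Those figures are provisional, so use the plate to measure decay.

Divide one cold preparation into buffer and heparin tubes, accounting for any harvest carryover. Move both to 37°C and withdraw aliquots onto ice at 0, 5, 10, 20, 30 and 60 minutes. Assay at room temperature and subtract blanks. Regress the natural log of activity on time, leaving out background-level readings, and calculate half-life as −ln(2)/slope.

Also spike heparin into an incubated buffer aliquot just before reading. An instant drop suggests assay interference, whereas a gap requiring incubation indicates accelerated inactivation.

Most importantly, when you introduce ANGPTL3, score heparin-containing samples against heparin-only enzyme of the same age. Heparin can block ANGPTL3 entirely while activity still falls below your buffer control.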